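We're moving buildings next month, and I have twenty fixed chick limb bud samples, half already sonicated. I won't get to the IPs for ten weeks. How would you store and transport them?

I'd keep everything at −80°C and move it on dry ice. Ten weeks is generally fine for both fixed tissue and sheared chromatin. Leave the unsonicated half as tissue, since that is the more stable form.

If the limb buds aren't frozen yet, make sure they are quenched, wash twice in cold PBS with protease inhibitors, remove the liquid and snap freeze. Clear the sonicated samples at about 16,000 g for ten minutes at 4°C, then freeze in single IP aliquots in low binding tubes. Adding glycerol to 5 to 10% is optional. Set aside small aliquots for input and a shearing check. Anything already frozen should stay frozen, as thawing to repackage gains you little.

For the move, bury the tube boxes in 5 to 10 kg of dry ice in a vented foam container, and keep the vehicle ventilated. Take them over once the destination freezer has held temperature for a day, with backup space arranged. Two containers, each holding some of every condition, protect against losing a whole group.

Afterwards, check that fragments are around 200 to 500 bp and try one IP at a known target before committing the rest, especially for a transcription factor. Record sonication batch and compare conditions within batches where possible, since the halves will have different storage histories.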